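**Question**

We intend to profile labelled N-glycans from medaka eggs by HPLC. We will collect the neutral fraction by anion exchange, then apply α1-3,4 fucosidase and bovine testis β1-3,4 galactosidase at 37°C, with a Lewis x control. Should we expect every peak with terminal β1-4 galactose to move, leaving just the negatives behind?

**Best answer**

Most people would worry about sialic acid covering the galactose, but your neutral fraction excludes that.

What concerns me is taking a reagent's label as a promise about every variant. Binding can depend on neighbouring structure that the label never mentions. One antibody, catalogued against a domain shared by the forms of fly Mmp1, misses one of them, probably because it really binds a variable stretch next door.

Your label says "β1-3,4", but what lies beneath the galactose matters too. Expect ordinary antennae to digest, while the leftovers may include false negatives.

In zebrafish eggs, galactose linked β1-4 to galactose survives the bovine enzyme and prevents fucosidase from clearing that antenna. Your control cannot reveal this. Whether your medaka peaks behave likewise needs testing.

Run the stationary peaks through LC-MS, watching for hexoses beyond three core mannoses and one galactose per antenna. A capped antenna should give an MS/MS fragment with two hexoses and one N-acetylhexosamine, plus one fucose if that antenna is fucosylated, though linkage needs authentic standards or further structural work. Meanwhile, call those peaks resistant and unresolved.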